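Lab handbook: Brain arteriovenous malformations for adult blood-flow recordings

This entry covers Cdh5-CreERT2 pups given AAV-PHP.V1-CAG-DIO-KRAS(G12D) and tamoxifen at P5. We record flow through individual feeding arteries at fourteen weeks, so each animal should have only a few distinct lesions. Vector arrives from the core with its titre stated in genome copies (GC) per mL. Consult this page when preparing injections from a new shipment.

A hastily chosen "low" dose of 1×10⁹ GC produces nearly 60 lesions and reduces survival.

1. Multiply the desired lesion count by 1.6×10⁷ GC, because ordinary delivery doses target far too many cells. Two lesions need about 3×10⁷ GC.
2. Dilute serially to 3×10⁹ GC/mL, so that 10 µL delivers this amount.
3. Pilot 1×10⁷, 3×10⁷ and 1×10⁸ GC, because lots differ and the multiplier is poorly established.
4. Check whole-brain counts and fourteen-week survival, then keep the dose giving a few separate lesions, since recordings require healthy adults.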